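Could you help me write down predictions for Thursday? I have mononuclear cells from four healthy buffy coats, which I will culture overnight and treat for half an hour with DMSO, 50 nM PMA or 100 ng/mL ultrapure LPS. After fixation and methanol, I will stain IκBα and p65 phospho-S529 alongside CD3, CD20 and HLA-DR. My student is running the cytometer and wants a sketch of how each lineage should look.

Draw the whole T cell peak moving with PMA, leftward for IκBα and rightward for phospho-S529, and do the same for B cells. You might be tempted to leave many T cells behind for lack of ionomycin, but that requirement concerns cytokine output. Sketch monocytes near baseline with PMA, and as the only lineage shifting with LPS. Have your student overlay each gate on its DMSO counterpart, allowing some overlap. A large stationary T cell subset calls for checking reagent, bath temperature and fixation. Donor coverage behind these predictions is thin, so inspect each buffy coat separately.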